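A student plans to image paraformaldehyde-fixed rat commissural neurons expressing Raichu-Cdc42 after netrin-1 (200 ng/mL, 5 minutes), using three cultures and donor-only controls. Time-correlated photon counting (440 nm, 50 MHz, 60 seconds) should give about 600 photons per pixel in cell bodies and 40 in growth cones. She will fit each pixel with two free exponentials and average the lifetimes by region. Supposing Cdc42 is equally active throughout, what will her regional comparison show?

Fluorescence lifetime is independent of probe concentration, so equal Cdc42 activity ought to give equal FRET and equal donor lifetimes in bright cell bodies and dim growth cones.

That expectation depends on having enough photons to estimate the lifetime. A free two-exponential fit must find two lifetimes and their amplitudes, which typically takes thousands to tens of thousands of photons. Even 600 is inadequate for separating the components, and 40 gives only a rough single lifetime, with many time bins empty. Fits to such sparse data chase noise, hit parameter limits and become systematically biased. Common weighted least-squares routines tend to return short lifetimes at low counts, although the size and direction depend on the software and background.

Averaging pixels or repeating across three cultures reduces scatter but preserves this bias, because growth cones are always the dimmer region. Donor-only cells could expose it, provided their photon counts are similarly low.

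She should sum the photons within each region before fitting, since 250 growth cone pixels would supply about 10,000, and use Poisson maximum likelihood with component lifetimes shared across regions. Thinning the cell body data to 40 photons per pixel would reveal the artefact directly.

As planned, her comparison will probably show a false regional difference, most likely shorter growth cone lifetimes resembling local Cdc42 activation, even though activity is uniform.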